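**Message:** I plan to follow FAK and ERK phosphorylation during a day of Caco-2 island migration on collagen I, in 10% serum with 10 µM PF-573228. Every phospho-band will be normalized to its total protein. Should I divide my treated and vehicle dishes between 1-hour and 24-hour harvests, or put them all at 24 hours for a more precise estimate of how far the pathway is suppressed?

**Reply:** Unequal loading is what most people would ask about, and your normalization handles it.

The second option buys precision by assuming that you already know the shape of the response. When you disturb a self-regulating system, its output may sink, recover or end up higher than before, and a final snapshot cannot show how it got there. If your only ERK blot came back dark, you might decide that the drug had worn off after suppressing ERK, when there may have been no suppression at all.

In Caco-2 cultures like yours, this inhibitor can elevate phospho-ERK as early as one hour, with the elevation still present a day later, although FAK phosphorylation and migration are reduced. The mechanism is unproven, and other groups find decreases or no change in other cells, so check the direction for yourself.

Split the dishes, with vehicle at both times. Read drug efficacy from FAK-pY397, and test ERK for change in either direction. Let pilot variability set the replicate count, which may be around 10–20, and expect the late ERK measurement to need the most.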